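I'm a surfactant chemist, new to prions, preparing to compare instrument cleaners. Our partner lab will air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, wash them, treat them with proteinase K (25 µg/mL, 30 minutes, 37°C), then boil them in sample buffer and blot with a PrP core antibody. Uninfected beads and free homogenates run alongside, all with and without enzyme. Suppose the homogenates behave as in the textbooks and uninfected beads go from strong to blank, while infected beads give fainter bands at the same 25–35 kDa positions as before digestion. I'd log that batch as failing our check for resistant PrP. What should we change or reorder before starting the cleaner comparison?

The textbook signature has two parts: some PrP survives proteinase K, and the survivor runs lower because its exposed amino terminus has been trimmed. Your beads would show survival without the shift, so I need to decide whether that means failed digestion.

Inactive enzyme would leave bands in place, but the free homogenates rule that out. Steel might inhibit the enzyme, or a dried film might shelter protein indiscriminately, yet the uninfected beads go from strong to blank. Their strong starting signal matters, because it shows that normal PrP bound, was recoverable and then disappeared with treatment. Antibody cross-reaction with the enzyme should also appear in the digested uninfected lane. What remains is therefore specific to infected material.

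Could resistant PrP be present without producing the shifted bands? The usual pattern comes from aggregates in suspension with accessible tails. Once they are dried onto steel, those tails may be held against the metal or buried in the deposit, so molecules could survive at full length and be released by boiling. The fading would fit loss of normal PrP and the more accessible disease-associated material. I am fairly confident that the remaining bands represent disease-associated resistant PrP, though less sure of how the tails are protected.

I would not fail that batch, reorder materials or rearrange the procedure. Change the acceptance rule for beads to signal that persists after digestion while matched uninfected beads go blank, and require the size shift only for free homogenates. Harsher digestion to force a shift could just destroy the signal you need.

Then start the comparison, with one precaution for interpreting it. A cleaner that fixes protein to steel could give a blank blot by preventing elution, so check your apparent winners with an assay performed directly on the beads, such as seeding activity, before calling them decontaminated.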